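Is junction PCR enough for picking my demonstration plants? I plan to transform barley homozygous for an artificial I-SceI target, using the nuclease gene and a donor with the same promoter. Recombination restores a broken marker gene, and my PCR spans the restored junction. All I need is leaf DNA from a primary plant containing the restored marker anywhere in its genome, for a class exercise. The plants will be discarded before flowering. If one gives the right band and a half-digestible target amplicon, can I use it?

Yes. That pattern causes trouble when people want heritable replacement at the target. In this barley system such plants usually fail to deliver it, because the junction lies in recombined donor integrated elsewhere or is not passed on. Those users should favour plants whose amplicon resists digestion.

You only need the restored marker to be present in leaf DNA. A copy at another locus serves, and inheritance is irrelevant for plants discarded before flowering. Run your normal PCR controls, take a plant with the correct band, and extract its DNA.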